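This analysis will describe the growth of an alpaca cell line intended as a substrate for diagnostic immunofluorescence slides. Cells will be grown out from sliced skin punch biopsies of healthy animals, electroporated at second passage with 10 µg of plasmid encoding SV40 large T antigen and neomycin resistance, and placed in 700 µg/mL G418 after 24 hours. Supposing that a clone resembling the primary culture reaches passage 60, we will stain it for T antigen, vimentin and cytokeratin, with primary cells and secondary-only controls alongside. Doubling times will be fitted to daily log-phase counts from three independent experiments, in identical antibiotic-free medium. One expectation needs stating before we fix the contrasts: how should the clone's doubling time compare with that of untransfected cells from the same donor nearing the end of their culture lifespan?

Primary skin cells approaching the end of their lifespan accumulate p53- and Rb-dependent arrest. A growing share enlarge, flatten and stop dividing, so the population doubling time lengthens even if some cells still cycle. Large T antigen inactivates both pathways, and a clone that reaches passage 60 has also been selected for sustained division. Because both cultures will be counted in the same antibiotic-free medium, G418 will not distort the comparison.

T antigen is an oncoprotein, which raises the question of whether the clone could also form tumours. That would matter for cells given to animals, but these will be fixed on slides, and transformation would, if anything, widen the expected growth difference. It does not affect the planned contrast.

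We will fit log cell number against time, calculate doubling time as ln 2 divided by the natural-log slope, and report the clone-to-primary ratio with a confidence interval, using the three experiments as replicates. If the primary cultures barely increase, we will compare growth rates directly, since doubling time becomes unstable as the slope approaches zero. Nuclear T antigen in the clone alone will confirm continued expression, while vimentin without cytokeratin will support a fibroblast identity.

The clone should have a clearly shorter doubling time than the ageing untransfected cells, roughly a day or two compared with several days or longer.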